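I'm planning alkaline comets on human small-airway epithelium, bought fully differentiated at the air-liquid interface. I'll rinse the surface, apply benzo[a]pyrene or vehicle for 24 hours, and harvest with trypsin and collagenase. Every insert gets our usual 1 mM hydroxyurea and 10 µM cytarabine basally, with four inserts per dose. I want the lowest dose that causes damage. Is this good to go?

Best answer: You have no untouched group to tell you what the control treatment does alone. Harm done to a control gets counted as normal, and small real effects disappear into it. Think of sham surgery in rat glaucoma: a suture merely lying flat around the eye can raise pressure and kill retinal cells, probably because it tightens over time.

Your repair blockers could likewise be injuring the reference tissue, which would make your lowest damaging dose come out too high.

That recipe is fine for bronchial monolayers but increases vehicle damage once the cells are differentiated. The evidence is limited and the cause unknown, so check whether small-airway tissue follows suit. Run the pair at full, half, quarter and eighth strength, plus none, each with vehicle and about 0.57 µg/cm² benzo[a]pyrene. Quarter strength, 0.25 mM with 2.5 µM, still reveals that dose in bronchial cultures. Start your series once you have a non-cytotoxic level that shows a response with controls around 20% tail DNA.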